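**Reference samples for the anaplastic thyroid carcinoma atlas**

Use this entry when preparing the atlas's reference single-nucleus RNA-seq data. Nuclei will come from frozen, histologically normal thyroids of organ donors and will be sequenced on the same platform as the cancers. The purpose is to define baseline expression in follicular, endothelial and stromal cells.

1. Confirm the tissue source. Anaplastic tumors need a generous mitochondrial limit because most nuclei, probable cancer cells included, can exceed 5%. These normal glands have no malignant population to lose.
2. Correct ambient RNA and remove doublets, because both blur cell identities.
3. Apply the standard gene and UMI thresholds, because nearly empty droplets cannot be annotated reliably.
4. Exclude profiles above 5% mitochondrial counts, since clean nuclei should carry very little mitochondrial RNA, and proceed to clustering.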